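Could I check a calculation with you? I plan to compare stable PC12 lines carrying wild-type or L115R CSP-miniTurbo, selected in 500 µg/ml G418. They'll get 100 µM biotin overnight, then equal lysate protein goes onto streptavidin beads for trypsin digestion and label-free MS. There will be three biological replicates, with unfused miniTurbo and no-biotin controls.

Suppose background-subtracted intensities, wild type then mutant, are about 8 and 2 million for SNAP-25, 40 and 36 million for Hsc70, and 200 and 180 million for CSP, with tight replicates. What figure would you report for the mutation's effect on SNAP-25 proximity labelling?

The raw mutant-to-wild-type ratio for SNAP-25 is 2/8, or 0.25. Separately selected lines can express different amounts of fusion, and equal lysate loading would not correct for that. However, expression or ligase activity would need to fall about fourfold to explain this result. Recovered CSP is 180/200, or 0.90, and Hsc70 is 36/40, also 0.90. Self-labelled CSP is an imperfect measure of expression, but its agreement with a separately labelled partner puts the general decrease at only about 10%.

The mutant line could also contain less SNAP-25. That would again require a nearly fourfold difference, which nothing here suggests, and an input blot would readily confirm that levels are comparable.

Normalising to CSP gives 8/200 = 0.040 for wild type and 2/180 = 0.011 for the mutant, a ratio of 0.28. The figure to report is therefore a reduction of about 72% in bait-normalised SNAP-25 labelling, or 3.6-fold (log2 ratio about −1.85), with normalised Hsc70 labelling unchanged. The unnormalised reduction is 75%. This is a selective loss of proximity labelling, which could reflect altered localisation or oligomerisation of CSP as well as weaker binding.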